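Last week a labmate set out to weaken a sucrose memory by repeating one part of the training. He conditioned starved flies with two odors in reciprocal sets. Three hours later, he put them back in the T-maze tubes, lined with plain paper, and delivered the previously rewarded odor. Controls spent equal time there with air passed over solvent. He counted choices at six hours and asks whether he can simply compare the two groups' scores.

Counts like these arise when flies meet a cue that predicts food, receive nothing, and later choose between that cue and another. The omitted reward can reduce their approach, which is ordinary extinction.

The container becomes a concern when the repeated element is the sugar. Sucrose alone weakens learned approach in housing-type agar vials without added odor, and presenting it in the maze can miss the effect entirely. His tubes held plain paper, however, and the repeated element was the odor. Extinction is routinely produced in the T-maze, so he has no reason to move the session into vials.

He should go ahead with his comparison. For each set, he should take flies in the rewarded-odor arm minus flies in the other arm, divide by their sum, and average the reciprocal pair. He can then verify that the solvent controls still remember and compare replicate scores with Welch's t-test, giving the difference and its confidence interval. His controls already account for handling and elapsed time. Lower scores after odor exposure would support extinction, although they would not show that the original memory was gone.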